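Five minutes in detergent strips lamin, the nuclear lining, from early meiotic worm nuclei. It does so even in partial phosphorylation mutants that cannot redistribute lamin properly, possibly because a little phosphorylation is enough for extraction.

Mice can likewise perform normally in behavioural tasks when many neurons in the relevant region lack a receptor, possibly because the rest suffice. In both cases, a test that demands little gives unequal systems equal scores.

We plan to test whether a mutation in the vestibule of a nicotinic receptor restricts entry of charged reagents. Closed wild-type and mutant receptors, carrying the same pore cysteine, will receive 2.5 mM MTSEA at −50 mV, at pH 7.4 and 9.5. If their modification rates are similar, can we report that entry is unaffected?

Equal performance under ample supply may mean only that both systems have enough. Reduced reagent entry could go unnoticed, like reduced phosphorylation or missing receptors, and we would overlook a real barrier.

Suspect this because millimolar modification can be nearly saturated. At one TRPV1 site, a tenfold loss of active reagent costs only half the speed, with a slow conformational step apparently limiting. Before reporting:

1. Measure both receptors at 2.5 and 0.1 mM at each pH. Do not scale rates by thiolate fraction, which need not control them.
2. Fit τ against inverse concentration for each MTSEA form, with the intercept free, and see which form aligns the conditions.
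3. If the intercept is substantial, dilute until rates respond to concentration, and compare the receptors there.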